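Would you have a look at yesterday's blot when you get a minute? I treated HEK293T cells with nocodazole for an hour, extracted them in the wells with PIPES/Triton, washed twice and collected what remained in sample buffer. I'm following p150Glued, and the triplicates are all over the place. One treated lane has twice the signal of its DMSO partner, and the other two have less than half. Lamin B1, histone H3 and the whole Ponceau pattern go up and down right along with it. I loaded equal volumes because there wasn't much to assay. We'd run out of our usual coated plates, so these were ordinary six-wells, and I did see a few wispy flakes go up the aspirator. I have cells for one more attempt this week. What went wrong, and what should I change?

You almost certainly lost cells to the aspirator. Lamin, H3 and Ponceau all track p150Glued, so the lanes differ in how much material survived, and those flakes were probably your monolayer. HEK293T barely holds on to uncoated plastic during extraction. This blot can't tell you what nocodazole did.

With one attempt left, I'd extract in tubes so attachment no longer matters.

1. Treat as before, pipette the cells off in their own medium and spin at 300 g for three minutes.
2. Resuspend gently in 200 µl of your PIPES/Triton at 37°C for three minutes.
3. Spin at about 16,000 g for five minutes without chilling, since cold depolymerises microtubules. Save the supernatant by pipette and skip the washes.
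4. Bring both fractions to the same final volume in sample buffer, shear the pellet's DNA and load equal volumes.
5. Quantify p150Glued as pellet over pellet plus supernatant. Check that H3 is even and pellet tubulin falls with nocodazole.

If you need to match earlier in-well experiments, coat plates with 0.1 mg/ml poly-D-lysine for an hour and rinse before seeding, then wash just once, by hand down the wall.

Much of p150Glued is normally soluble, so take a longer exposure for the pellets. They also contain nuclei, and nocodazole can send dynein and dynactin to the nuclear envelope, so p150Glued may rise as tubulin falls. The band alone therefore can't measure microtubule binding. This may vary by cell line, so check for a nuclear rim by staining p150Glued in extracted cells on coated coverslips, with and without nocodazole.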